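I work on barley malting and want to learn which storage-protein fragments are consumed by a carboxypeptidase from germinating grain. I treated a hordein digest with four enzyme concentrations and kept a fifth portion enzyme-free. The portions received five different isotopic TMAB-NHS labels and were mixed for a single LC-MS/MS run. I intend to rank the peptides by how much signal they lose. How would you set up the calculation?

A TMAB peak reflects how much peptide survived both the enzyme and the labeling chemistry. Impurities in the tags can iodinate tyrosine and histidine and cyanylate cysteine, to a different extent in each preparation. Your ranking could therefore reward chemical losses, while losses in the enzyme-free portion could conceal real substrates.

1. Add variable modifications of +125.897 and +251.793 Da on Tyr and His, and +24.995 Da on Cys, to your search.
2. Remove from the ranking every hordein peptide containing any of those residues, even if you see only its unmodified form. That form loses the signal, and its side products may go undetected.
3. Score the rest as 1 − treated intensity / enzyme-free intensity, requiring the loss to follow enzyme concentration.
4. Repeat with the labels reassigned, since artifacts stay with the label.

Describe the enzyme's preference for these three residues as untested. How widely tag batches are affected is uncertain, so label five identical untreated portions with your five reagents. Readmit the excluded peptides only if the channels agree and side products are negligible.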